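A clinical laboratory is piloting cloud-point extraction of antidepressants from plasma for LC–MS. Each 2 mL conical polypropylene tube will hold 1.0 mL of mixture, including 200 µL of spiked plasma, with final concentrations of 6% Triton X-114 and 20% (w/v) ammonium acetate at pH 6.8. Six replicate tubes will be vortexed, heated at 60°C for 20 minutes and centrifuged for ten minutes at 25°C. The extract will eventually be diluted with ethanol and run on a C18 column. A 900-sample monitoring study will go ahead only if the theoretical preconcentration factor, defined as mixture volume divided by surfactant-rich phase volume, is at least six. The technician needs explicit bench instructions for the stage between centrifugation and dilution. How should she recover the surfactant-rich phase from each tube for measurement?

The familiar instruction is to chill the tube and pour off the water, leaving a viscous surfactant layer at the bottom. That relies on Triton X-114, typically about 1.05 g/mL, being denser than a dilute aqueous phase. Here we have 20% ammonium acetate plus plasma, which we can estimate at roughly 1.04 to 1.05 g/mL. The usual density margin has largely gone, and hydration and temperature could tip it either way. Our extract might sink, float or cling to the wall, so decanting risks throwing it away.

Would ice help? It would stiffen the layer, but would not anchor a floating one, and cooling below the cloud point risks redissolving it. Centrifuging at 25°C is less worrying, because this much salt should lower the cloud point from its usual value near 23°C. We can therefore work at the centrifuge temperature.

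Can we identify the layer by size instead of position? We have only about 60 µL of surfactant, so even when hydrated it should form the smaller, more viscous phase. A factor of six requires no more than 167 µL, however, so losing extract could falsely pass the study, while retained water could falsely fail it. Precipitated protein could also be mistaken for the extract, which makes a dyed spare tube worthwhile.

We cannot confidently predict the layer's position, but we can be confident in a method that works either way. She should first process a spare plasma mixture with a trace of a hydrophobic dye such as Sudan III to locate the surfactant. Then, keeping each replicate upright at 25°C and without decanting, she should slowly withdraw the large watery phase with a fine blunt needle, from above if the surfactant has sunk or from beneath if it floats. She should briefly respin, remove the remaining water, and collect all the viscous phase, leaving any solid protein, in a graduated 250 µL positive-displacement syringe, recording its total volume before adding ethanol.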